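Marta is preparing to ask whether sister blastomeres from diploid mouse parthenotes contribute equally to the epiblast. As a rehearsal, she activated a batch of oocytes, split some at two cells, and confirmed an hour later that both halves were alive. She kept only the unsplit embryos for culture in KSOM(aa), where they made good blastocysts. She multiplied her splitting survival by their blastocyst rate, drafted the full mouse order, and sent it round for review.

Grow the split parthenotes themselves to blastocysts, starting with a commercial single-step human IVF medium, before placing that order. Marta's rehearsal omitted the one group that matters. These halves can survive separation and then largely fail in KSOM(aa) while unsplit embryos flourish. Substituting a rate from fertilized twins would not repair the estimate, because they can do well in it too.

She should set up about 25 pairs in SAGE 1-Step and 25 in a second medium, such as CSC, drawing both from the same activations and retaining her unsplit controls. After 72 hours, she should count how many pairs contain two blastocysts, one or none.

Her order then follows from N/(a × s × q × r). The target number of pairs, N, is divided by the product of the diploid 2-cell fraction, pair survival, the two-blastocyst fraction and pair recovery through imaging. For q, she should take the lower confidence bound.

Only one laboratory's experience supports this concern, so her KSOM(aa) may prove usable. Including it as a third arm would tell her.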